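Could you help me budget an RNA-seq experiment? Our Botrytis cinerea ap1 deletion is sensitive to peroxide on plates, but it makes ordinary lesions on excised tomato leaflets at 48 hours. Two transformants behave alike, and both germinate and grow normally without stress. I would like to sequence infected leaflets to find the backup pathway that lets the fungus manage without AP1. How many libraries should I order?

Hold the order until you know there is compensation to explain. Detached tomato can conceal a detoxification defect, and ap1 mutants can be attenuated on other hosts.

1. Inoculate parent and mutants together on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. Use ungerminated conidia at 100,000/mL, three runs, five plants per host and at least three sites per plant and strain.
2. After 48–60 hours, count lesion-forming sites. Express infected area minus droplet area relative to the parent's mean for that host and run.
3. Model strain, host and strain × host, allowing for run and plant. Report hosts separately if the interaction holds.
4. Compare normal with RBOHD activation-impaired Arabidopsis. Divide the mutant/parent ratio on impaired plants by that on normal plants, with a confidence interval. A value above one implicates host ROS. However, ap1 may have no Arabidopsis defect to rescue.

Then budget for one host that exposes the defect and one that hides it. Whether tomato's burst is weaker remains untested, so compare attached and cut leaflets before blaming species.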